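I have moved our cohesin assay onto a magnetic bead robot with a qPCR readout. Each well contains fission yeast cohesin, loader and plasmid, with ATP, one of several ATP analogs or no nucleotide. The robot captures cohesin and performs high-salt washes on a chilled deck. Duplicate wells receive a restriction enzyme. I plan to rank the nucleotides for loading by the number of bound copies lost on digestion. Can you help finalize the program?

The program needs a heated step. Without hydrolysis, cohesin and loader can encircle DNA in an unfinished intermediate that survives chilled salt and empties on digestion. Your score would count it as loading. Long exposure to warm salt clears it while leaving most fully loaded DNA.

Using nucleotide-free buffers, quench in cold 750 mM NaCl, capture at 4°C, and wash once at 750 mM and three times at 500 mM. Distribute the beads equally between two plates in 500 mM NaCl. Hold one at 32°C for 60 minutes and the other on ice. Save the supernatants, wash in cold high salt, rinse at about 100 mM, and elute.

Rank by 2 × warm-plate copies ÷ input copies, relative to the no-nucleotide wells. The cold plate gives total salt-resistant entrapment. Move digestion after heating, confirm that cohesin stays captured, and check released DNA on a gel, since qPCR cannot show that it is intact.

Analogs do not all produce the same state, so check for each that retention has leveled off while the ATP signal persists.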